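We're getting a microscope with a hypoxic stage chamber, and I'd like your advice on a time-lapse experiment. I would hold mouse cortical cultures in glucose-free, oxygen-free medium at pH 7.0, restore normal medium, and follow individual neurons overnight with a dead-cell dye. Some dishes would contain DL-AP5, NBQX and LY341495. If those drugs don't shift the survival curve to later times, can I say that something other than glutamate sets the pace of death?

That comparison cannot tell you, because glutamate also acts directly on ASIC1a, a proton-gated channel your drugs don't block. It increases the channel's opening at mildly acidic pH. The most valuable change is to film cultures lacking ASIC1a activity alongside the others.

1. Set up four conditions: vehicle and blockers, each with and without the ASIC1a inhibitor PcTX-1 at 100 ng/ml. Asic1a-knockout cultures can replace the inhibitor if you have them.

2. Replace DL-AP5 with 50 µM pure D-AP5. The L-isomer itself enlarges ASIC1a currents in transfected cells. Its effect on survival is untested, but the swap is easy. Since you want broad receptor blockade, keep NBQX and LY341495 at 10 µM each.

3. Prepare every condition at pH 7.0 and 7.4. Match the media within 0.02 units at each pH after adding drugs, because small pH differences change ASIC1a activation.

4. Deprive the cultures for 1 h, collect medium for a glutamate assay, restore normal medium and film. Finish with live/dead staining and LDH release.

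5. Compare blockers with vehicle first. Expect more death with blockers at pH 7.0, even though you have changed to D-AP5. In deprived mouse cortical cultures, this combination worsens ASIC1a-dependent death and raises extracellular glutamate severalfold.

6. Don't use that rise to assign a cause. The glutamate may be driving ASIC1a, or it may be spilling from neurons dying for another reason, such as loss of protective metabotropic signalling.

7. Now examine the ASIC1a controls. PcTX-1 suppresses injury in these cultures, and knockout largely prevents the harm the blockers add, so expect better survival there.

Book enough stage positions to film all four conditions in each session. If the blockers fail and PcTX-1 protects, report ASIC1a-dependent death that persists under receptor blockade, and leave out the claim that glutamate is uninvolved.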